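Can a vehicle control use up the effect you hope to measure? Infected mice often receive poorly soluble drugs in solvents that themselves restrain bacteria and inflammation. The control animals are then less ill, and the drug has less room to show a benefit. Wherever a comparator is active, an experiment sized for the full effect may be too small.

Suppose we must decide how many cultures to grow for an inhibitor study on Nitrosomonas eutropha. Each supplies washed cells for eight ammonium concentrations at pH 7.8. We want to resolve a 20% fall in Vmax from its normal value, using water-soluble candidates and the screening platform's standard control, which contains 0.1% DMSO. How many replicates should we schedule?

The platform control corresponds to the solvent-treated mice. If it is already slowed, the gap will be less than 20%, and useful candidates may be rejected. Here the candidates need no solvent, so the baseline can be repaired, which extra replication would never achieve.

In related bacteria, 0.1% DMSO can lower both apparent Km and Vmax by 10% to a third despite normal growth, Nitrosospira multiformis apparently more than Nitrosomonas europaea. The mechanism is unknown and other labs' findings are mixed, so test this species before fixing numbers.

1. Split about four independent washed cultures between solvent-free medium and 0.1% DMSO.
2. Run full curves side by side, and fit each separately.
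3. Calculate paired ratios for both parameters, with 95% intervals on the log scale.
4. Accept the platform control only if both intervals lie within tolerance, since nonsignificance is insufficient.
5. Otherwise use solvent-free controls, and size the study from their variability.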